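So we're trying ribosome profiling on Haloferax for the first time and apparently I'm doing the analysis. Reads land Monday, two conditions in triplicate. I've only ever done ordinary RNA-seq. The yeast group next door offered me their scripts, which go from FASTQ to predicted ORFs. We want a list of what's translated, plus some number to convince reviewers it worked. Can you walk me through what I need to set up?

Borrow the yeast scripts for trimming and mapping, but use a prokaryotic ORF caller. Yeast callers usually rely on strong periodicity, which you may not have.

1. Before Monday, get your strain's genome, plasmids and annotation. Ask about adapters, UMIs, nuclease, inhibitors and matched RNA-seq. Test HRIBO, a prokaryotic workflow, on public Haloferax data.
2. Trim with cutadapt, initially keeping about 15 to 40 nt. Remove rRNA and tRNA, then map without splicing, keeping unique hits.
3. Plot coverage around starts and stops by read length, trying both read ends to calibrate offsets. Most Haloferax transcripts are leaderless, so initiation footprints can be short and yeast offsets won't transfer.
4. List annotated genes with coverage along their length in at least two replicates per condition. Add candidates from REPARATION or DeepRibo, inspecting novel ones by eye because both were developed on bacteria.

For reviewers, report the fraction of expressed annotated genes your caller recovers, alongside calls in noncoding RNAs as a negative control. Require gene and call to cover 70% of each other on the same strand, since even tiny fragments can share a gene's stop. Some eukaryotic callers produce these in bacteria. Haloferax may differ, so check whether recovery falls across 1%, 70% and 90% overlap.

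Add replicate correlations (ideally above 0.9 on log counts), the fraction of reads in coding regions and the coverage plots. Periodicity is a bonus, but its absence doesn't mean failure, particularly with MNase.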